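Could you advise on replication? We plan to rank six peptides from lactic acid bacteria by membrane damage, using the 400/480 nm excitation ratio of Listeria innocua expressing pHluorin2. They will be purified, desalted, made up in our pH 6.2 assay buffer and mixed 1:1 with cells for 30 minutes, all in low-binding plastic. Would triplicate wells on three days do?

Most people would worry about peptide sticking to the wells, but your plasticware should limit that.

Replicates can't remove a shared bias, though, and half of each well is sample. Whatever travels with an analyte can spoil its detection, as when hydroxylamine left in crude reaction products wipes out some proteins' mass spectrometry signals, possibly by destabilising them. In your assay, acidic, lactate-rich supernatant can erase both excitation peaks and give false hits or misses. Such samples need neutralising, and a 440 nm reading to confirm the trough between the peaks.

That requires culture liquid to reach the cells, however, and yours will be gone. The peptides arrive in the same buffer as the controls, so use the ordinary ratio. Run your triplicates across a dilution series, with a fresh sensor culture each day. Scale each plate between buffer alone and 10 µg/mL nisin, and treat the three daily means as your replicates.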